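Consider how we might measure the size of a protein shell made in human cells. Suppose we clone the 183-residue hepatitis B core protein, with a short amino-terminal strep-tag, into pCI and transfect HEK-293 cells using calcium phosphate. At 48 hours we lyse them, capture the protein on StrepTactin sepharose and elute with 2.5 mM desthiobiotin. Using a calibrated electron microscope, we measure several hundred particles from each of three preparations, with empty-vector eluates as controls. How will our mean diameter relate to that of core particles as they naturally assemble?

Let's start with what sets the size. Core protein forms dimers that assemble without other viral proteins, mostly into T=4 shells of 240 subunits, roughly 34–36 nm across the spikes, with a minority of T=3 shells of 180 subunits, roughly 30–32 nm. The first 140 or so residues determine that geometry. Our full-length protein will package some cellular RNA, but the contents have little effect on the outer diameter.

Could the tag change the shell or bias what we capture? The amino terminus lies near the base of the spike and generally tolerates short additions. A tag of about 1 kDa adds little to the outline, and desthiobiotin elution is gentle. Even if tagging or capture moved the T=3 share by twenty percentage points, a 4 nm difference between classes would shift our mean by less than 1 nm.

Next, the microscope responds to electron scattering, so we should ask whether we could be measuring something else. StrepTactin can retain biotinylated host carboxylases, and a few ribosomes or vesicles might carry over. These would have to form a sizeable share of our count to matter, yet they don't resemble uniform, thick-walled shells and should also appear in the empty-vector eluates. If core failed to assemble, we would see small material and irregular aggregates, with no population of regular shells.

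Finally, negative stain can flatten particles or obscure their spikes, shifting the apparent diameter by roughly a nanometre or two. Calibration doesn't remove that, so we should compare with natural cores measured by the same method.

We should therefore get essentially the natural core diameter, about 30–35 nm depending on staining and where we draw the edge, with T=4 particles dominating and perhaps a smaller T=3 shoulder. The appropriate comparison is the unenveloped core, since the roughly 42 nm virion includes its envelope.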